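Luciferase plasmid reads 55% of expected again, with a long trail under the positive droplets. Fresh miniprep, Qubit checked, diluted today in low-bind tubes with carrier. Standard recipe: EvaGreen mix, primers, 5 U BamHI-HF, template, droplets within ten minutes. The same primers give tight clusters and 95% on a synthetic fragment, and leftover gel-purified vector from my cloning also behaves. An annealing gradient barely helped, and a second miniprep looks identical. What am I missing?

Your plasmid is most likely still supercoiled, because BamHI-HF may barely cut in QX200 EvaGreen Supermix at room temperature. Closed circles snap back after denaturation, so amplification starts late in some droplets and never in others, giving both the trail and the low count. Your synthetic fragment and, presumably, the gel-purified vector are linear, which explains why they behave.

Check that the finished construct actually has a BamHI site, preferably from sequencing. Cloning may have removed it with the excised fragment or destroyed it, as happens when BamHI and BglII ends are ligated. If the site is there, try holding the assembled reactions at 37 °C for 15 minutes before making droplets.

The surest route is to predigest with a confirmed single cutter outside the amplicon. Digest about 500 ng with 10 to 20 U in 50 µL of its recommended buffer for an hour at 37 °C, and run 100 to 200 ng beside uncut plasmid to confirm one full-length linear band. Measure the digest by Qubit, then dilute with carrier as before, aiming for roughly 10,000 copies per well. That dilution makes cleanup unnecessary, which is handy because BamHI-HF cannot be reliably heat inactivated.

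On one plate, compare the predigested plasmid, your usual recipe with and without warming, a no-enzyme reaction, a warmed blank and the synthetic fragment. If your usual recipe matches the no-enzyme well and warming or predigestion removes the trail, you have your answer. Mixes differ, so confirm on a gel using about 140 ng of plasmid and 5.5 U in 22 µL of 1× supermix, held for 15 minutes at room temperature or 37 °C, beside a digest in proper buffer. Cutting only when warmed or in buffer implicates the in-mix conditions, while no cutting means a missing site or dead enzyme, which a known BamHI-containing plasmid will distinguish.

If a fast-running band resists several enzymes, suspect plasmid denatured during alkaline lysis, and prep again with lysis under five minutes. If the clusters tighten but the count stays low, check that your calculation uses the full length of vector plus insert, then look for E. coli genomic DNA, which Qubit counts too. In that case, trust the droplet count.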